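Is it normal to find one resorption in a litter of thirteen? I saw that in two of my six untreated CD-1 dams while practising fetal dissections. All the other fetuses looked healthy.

Yes, that's entirely normal. Untreated CD-1 mice commonly lose around 5 to 10% of their implantations, and a single resorption in a large litter is a routine finding. If your other litters were a similar size, you've seen two in nearly 80 implantations, or about 3%. With the remaining fetuses looking healthy, there's nothing to investigate or change. Your dissection didn't cause them either, as a resorption takes days to develop.

Since you're practising, this is a good chance to build the recording habits you'll want in the real study:

1. Lay out both horns and count every implantation site before removing anything. Number them from the ovarian end, noting left or right, so that each sample can be traced to its position.
2. Score each site as a live fetus, dead fetus, early resorption or late resorption. Early ones are small, dark nodules with no recognisable embryo and are easy to miss between large neighbours. Late ones have visible fetal and placental tissue.
3. Calculate post-implantation loss for each dam as resorptions plus dead fetuses, divided by total implantations. The litter is your statistical unit, because littermates share a mother and her treatment.
4. Leave resorbed sites out of fetal weights and tissue measurements, but keep their healthy littermates in.

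Keep the counts from these six dams as the start of your own control baseline, and photograph the next resorption you see so that everyone scores them alike. I'd only look further if losses in untreated dams began averaging above roughly 15%, or you repeatedly found late deaths or whole litters lost.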